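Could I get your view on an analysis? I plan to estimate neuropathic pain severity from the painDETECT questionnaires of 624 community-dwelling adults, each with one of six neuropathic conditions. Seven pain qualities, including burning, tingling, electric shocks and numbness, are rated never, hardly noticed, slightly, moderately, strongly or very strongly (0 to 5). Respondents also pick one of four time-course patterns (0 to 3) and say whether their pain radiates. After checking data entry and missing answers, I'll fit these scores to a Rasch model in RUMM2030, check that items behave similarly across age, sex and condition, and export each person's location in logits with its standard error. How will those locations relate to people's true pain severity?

A Rasch model treats each extra point as a step up one severity scale, and estimates thresholds where adjacent categories are equally likely. With complete answers, a person's location depends only on their total, so it inherits any faults in the scoring.

Can people really separate "hardly noticed" from "never" or "slightly"? Occasional confusion would just add noise, but these labels mix frequency with intensity and recur across seven items. I'd expect some categories never to be the likeliest answer at any severity, giving disordered thresholds. The time-course item is more doubtful still, since its patterns describe kinds of pain with no clear order. Your age, sex and condition checks could miss both problems because every group may share them.

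So the locations will probably rank people roughly by severity, but you can't yet treat them as interval measurements or take their standard errors at face value. Before exporting, inspect category curves and item fit, merge categories that aren't distinct, rescore or drop time course if it misfits, and refit.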